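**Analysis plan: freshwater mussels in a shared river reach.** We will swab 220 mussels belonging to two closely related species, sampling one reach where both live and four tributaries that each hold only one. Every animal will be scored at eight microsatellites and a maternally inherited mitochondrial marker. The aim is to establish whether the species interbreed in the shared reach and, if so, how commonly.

**Initial classification.** NewHybrids will mark a mussel as a putative hybrid when its probability of belonging to its mitochondrial species is no greater than 0.5. That count cannot answer the question alone, because panels of this size can produce an apparent hybrid zone from pure individuals. We will test whether ours does.

**Calibration.** The conclusion will rest chiefly on this stage. From tributary genotypes, we will use hybriddetective to generate pure individuals of each species, F1s, F2s and both backcrosses. They will be classified under the same settings as the field samples. The false rate will be the number of simulated pure mussels called hybrid divided by the number of pure mussels simulated. Recovery will be the proportion detected within each hybrid class.

**Stability.** We will analyze the shared reach with all tributaries and then with different selections of them, recording the hybrid proportion and the individuals flagged each time.

**Supporting analysis.** Structure will be run with K = 2 and a flagging threshold of at most 0.9 assignment to the mitochondrial species. Tributary animals will always be included, as a mixed site analyzed alone can show spurious admixture. The two programs' calls will be tabulated side by side, with agreement neither required nor taken as proof. A mitochondrial mismatch alone will not count as current interbreeding.

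**Decision.** We will accept hybridization if false calls are rare, recovery is high, and the field proportion greatly exceeds the false rate across sample sets. If recovery is poor, a shortage of calls will not be interpreted as reproductive isolation.

**Follow-up.** If the criteria fail, we will evaluate a stricter cutoff and retype suspects, together with tributary mussels of both species, at thousands of SNPs. If calibration cannot be completed, the calls will stay putative pending that retyping. In either event, the SNP classifications will determine which mussels we report as recent hybrids.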